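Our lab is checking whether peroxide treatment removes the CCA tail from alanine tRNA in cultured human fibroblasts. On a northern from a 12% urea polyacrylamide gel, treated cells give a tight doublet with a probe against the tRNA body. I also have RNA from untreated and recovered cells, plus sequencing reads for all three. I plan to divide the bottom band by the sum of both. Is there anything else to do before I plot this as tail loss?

First find out whether the bottom band really lacks the tail. Closely spaced tRNAs need not migrate in order of length. In starved Trypanosoma brucei, tailless threonine tRNA sits above the intact molecule on an 8% polyacrylamide, 7 M urea gel. That does not predict the direction in your fibroblasts, so you have to test it.

Deacylate some treated RNA and split it. Incubate one portion with CCA-adding enzyme, CTP and ATP, and the other without enzyme, then blot them together. The band that disappears into the mature position upon repair is the trimmed one, even if gaining nucleotides moves it downward.

Check that the doublet survives deacylation alone, which excludes charging, and that neither band binds leader or trailer probes, which excludes a precursor. Then see whether your candidate rises and falls with tailless reads across untreated, treated and recovered cells. Expect matching trends only, because libraries are biased.

When all of this agrees, plot trimmed signal divided by trimmed plus intact signal, omitting any half-length fragments.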